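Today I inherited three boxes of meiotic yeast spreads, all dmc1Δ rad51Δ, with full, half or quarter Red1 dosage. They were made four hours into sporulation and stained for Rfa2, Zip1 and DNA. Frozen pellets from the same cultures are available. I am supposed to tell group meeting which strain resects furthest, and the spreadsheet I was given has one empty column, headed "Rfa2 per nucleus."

Before filling that column, I need to ask where the fluorescence sits. RPA can collect in big clumps where DAPI is weak, increasingly so at low Red1. Since rad50S cells have them too, despite leaving their breaks unresected, I cannot count them as resected DNA.

So I need a rad50S partner for each dosage, stained alongside fresh spreads. I'll pick area and DAPI thresholds from those, then apply them to coded images of Zip1-positive nuclei. I should check spindles too, since the quarter-dose strain escapes arrest.

The spreadsheet gets two columns. One is the percentage of nuclei with clumps, from at least 100 per strain. The other is intensity on clump-free chromatin minus retained area times background per pixel. DAPI holes stay unfilled, and nuclei with clumps stay in.

Nobody has validated this as a resection assay. Unless rad50S drops near baseline and the ranking survives shifted thresholds, I won't interpret it. Either way, the pellets go to a hotspot Southern to answer "furthest," with break levels measured separately.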